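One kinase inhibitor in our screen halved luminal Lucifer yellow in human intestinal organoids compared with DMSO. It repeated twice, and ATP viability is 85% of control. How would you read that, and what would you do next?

I'd call it a reproducible hit, but not yet a tighter barrier. Assuming dye was added outside, less luminal signal could mean less paracellular leak, but also less transport through cells. Differentiated basal-out organoids can pump Lucifer yellow into the lumen, probably through BCRP, which many kinase inhibitors block. If yours pump it, leakier junctions would dim the lumen too. Fluid secretion could also dilute it. An ATP value of 85% makes gross toxicity unlikely.

Not all cultures accumulate the dye, so first check lumen-to-bath ratios and lumen sizes in your existing images. DMSO ratios above 1 suggest active accumulation, because passive leak only approaches bath concentration. Swollen treated organoids suggest dilution, while collapsed lumens give unreliable measurements. Read dye with and without compound in cell-free wells to exclude quenching.

Next, run six to eight threefold dilutions spanning your screening dose, with matched DMSO and parallel ATP measurements. Test Lucifer yellow and 4 kDa FITC-dextran in separate wells, using 2 mM EGTA in calcium-free buffer as the leaky control. Healthy organoids already exclude most dextran, so include a TNF and interferon gamma challenge, starting around 10 ng/mL each for 24 hours. If controls accumulate dye, see whether the BCRP inhibitor Ko143 mimics your hit. Also preload, wash, then add compound: faster dye loss than with DMSO suggests leak.

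Protection with both tracers supports a barrier effect, whereas a Lucifer yellow effect alone could be transport or size selectivity. Monolayer TEER and flux in both directions will help separate those. If it holds, confirm in another donor and with a structurally unrelated inhibitor of the same kinase.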